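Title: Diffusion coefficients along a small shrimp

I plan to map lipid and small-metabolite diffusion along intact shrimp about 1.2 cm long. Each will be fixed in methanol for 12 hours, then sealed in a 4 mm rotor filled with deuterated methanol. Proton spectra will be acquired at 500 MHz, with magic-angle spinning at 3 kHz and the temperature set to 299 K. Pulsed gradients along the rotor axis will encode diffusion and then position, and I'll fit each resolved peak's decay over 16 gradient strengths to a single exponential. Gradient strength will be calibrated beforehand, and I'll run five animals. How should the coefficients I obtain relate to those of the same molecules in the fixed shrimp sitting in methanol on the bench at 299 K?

Spinning at 3 kHz produces roughly 50,000 g at the rotor's inner wall, enough to compress tissue and redistribute fluid. In a full rotor of low-viscosity methanol, vibration and circulation also move molecules, including those leached from the shrimp. Diffusion covers only about 10 µm in 100 ms, so uneven flow of roughly 0.1 mm/s competes with it and steepens the decay. Gradient calibration and five replicates won't remove that bias, which can easily outweigh slight frictional warming or the solvent isotope effect. Compare spinning rates and diffusion delays against a static measurement. Expect apparent coefficients that are probably higher than the bench values, especially for slowly diffusing dissolved lipids.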